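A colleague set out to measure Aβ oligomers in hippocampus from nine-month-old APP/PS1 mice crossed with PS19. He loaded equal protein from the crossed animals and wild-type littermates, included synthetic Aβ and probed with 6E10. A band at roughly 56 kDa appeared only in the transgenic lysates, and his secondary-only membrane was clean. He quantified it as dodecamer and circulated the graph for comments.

The assignment is premature without a tau-only lane. Mice expressing mutant human tau but no human APP can produce a 6E10 band near 55 kDa, and wild-type littermates cannot reveal this because they lack human tau too. Cross-reaction with tau is suspected, though the evidence is sparse. He should repeat the blot with matched PS19-only hippocampus, confirming on a total human tau blot that it holds at least as much tau as his samples. If the band appears there, his own band should stay out of Aβ totals until identified.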